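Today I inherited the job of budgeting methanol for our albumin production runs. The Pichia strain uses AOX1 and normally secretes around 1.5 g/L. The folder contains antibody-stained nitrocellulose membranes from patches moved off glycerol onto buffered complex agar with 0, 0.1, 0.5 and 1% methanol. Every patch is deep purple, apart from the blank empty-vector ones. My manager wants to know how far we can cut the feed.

Each spot forms as protein collects for hours and an enzyme then deposits color until the signal plateaus. Off glycerol, AOX1 probably derepresses enough for a producer this strong to reach that plateau without methanol. That explanation is untested, but equal darkness cannot establish equal output, and plates cannot tell me liquid yields. I will budget for the current feed for now. Before proposing a cut, I will run liquid cultures at several methanol doses, match cell densities, and Western blot serially diluted supernatants, comparing only bands that fade with dilution.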